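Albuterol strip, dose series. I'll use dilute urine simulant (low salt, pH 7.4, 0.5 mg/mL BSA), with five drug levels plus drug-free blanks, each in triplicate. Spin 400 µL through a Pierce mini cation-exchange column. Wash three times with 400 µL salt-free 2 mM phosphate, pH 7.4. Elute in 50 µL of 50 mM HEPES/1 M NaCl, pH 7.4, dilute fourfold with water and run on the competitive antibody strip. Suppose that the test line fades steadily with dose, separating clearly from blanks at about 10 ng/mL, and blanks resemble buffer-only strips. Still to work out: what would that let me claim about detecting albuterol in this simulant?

The obvious reading is that the column captures albuterol, salt releases it, and the drug competes for antibody on the strip. That fits the chemistry, since albuterol is mostly positively charged at pH 7.4 and the low-salt load favours binding.

Could BSA come through with it and weaken the line? Each load contains 200 µg, but BSA has an isoelectric point near 5, so it is negatively charged here and should largely pass through a cation exchanger. Three washes will leave little behind, and BSA is a routine strip blocker anyway. Any carryover would also be the same at every dose, so it could not produce a steady fade. The blanks resemble buffer-only strips, showing that neither residual protein nor the roughly 250 mM final salt noticeably affects the line.

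The obvious reading holds. I can claim that this extraction and strip procedure detects albuterol in this simulant in a dose-dependent way, down to about 10 ng/mL in the starting sample, based on triplicates at the levels tested.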